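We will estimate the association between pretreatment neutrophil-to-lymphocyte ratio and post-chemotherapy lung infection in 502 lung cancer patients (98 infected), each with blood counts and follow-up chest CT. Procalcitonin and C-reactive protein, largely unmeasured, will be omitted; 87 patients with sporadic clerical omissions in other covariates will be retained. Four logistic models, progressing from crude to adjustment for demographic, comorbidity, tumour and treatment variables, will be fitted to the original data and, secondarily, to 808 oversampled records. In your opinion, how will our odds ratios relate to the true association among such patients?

Your adjusted odds ratios from the original data should approximate the true association, within sampling error and the usual limits of observational adjustment.

Retaining the 87 incomplete records could distort it if the gaps tracked illness severity or infection, but sporadic clerical omissions are essentially random, and everyone has both exposure and outcome measured. With the gaps sensibly imputed, keeping these patients preserves precision with little bias. Omitting procalcitonin and C-reactive protein simply means that you estimate the association without conditioning on those overlapping markers.

Random oversampling to 404 per group mainly shifts the intercept, giving similar odds ratios with artificially narrow intervals, so report confidence intervals from the original 502 patients.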